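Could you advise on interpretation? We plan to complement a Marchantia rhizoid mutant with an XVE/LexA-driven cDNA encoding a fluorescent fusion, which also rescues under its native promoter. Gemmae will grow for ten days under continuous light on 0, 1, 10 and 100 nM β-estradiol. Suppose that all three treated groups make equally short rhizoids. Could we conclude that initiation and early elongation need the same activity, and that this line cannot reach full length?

Many would blame the tag, but rescue by the same fusion under its own promoter shows that it works. The weaker point is that both conclusions describe an entire response curve from a few distant points. Events with different thresholds seem simultaneous whenever those thresholds share an untested interval, and a flat stretch need not be the final ceiling.

Initiation and elongation could switch on at separate doses between zero and your first treatment, and full length might require more than your last. You would then have merged two requirements and underestimated the line.

In the moss Physcomitrium, this induction system can carry a mutant through successive stages of rescue wholly below 1 nM, with about twofold steps between some of them. Other lines need 1 µM for maximal induction. Why they differ is unknown, and whether your liverwort behaves like either needs checking.

Sow gemmae on 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, and on 1 µM. If the requirements separate in the low range, some plates should show initials that fail to extend. Should 1 µM improve expression or length, titrate from 1 nM up to it before naming a plateau. Set each threshold by rhizoid counts and lengths, because RT-qPCR may not resolve the lowest doses. Use transcripts to compare your maximum with the summed wild-type expression of the gene and any redundant relatives, which it may never reach.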